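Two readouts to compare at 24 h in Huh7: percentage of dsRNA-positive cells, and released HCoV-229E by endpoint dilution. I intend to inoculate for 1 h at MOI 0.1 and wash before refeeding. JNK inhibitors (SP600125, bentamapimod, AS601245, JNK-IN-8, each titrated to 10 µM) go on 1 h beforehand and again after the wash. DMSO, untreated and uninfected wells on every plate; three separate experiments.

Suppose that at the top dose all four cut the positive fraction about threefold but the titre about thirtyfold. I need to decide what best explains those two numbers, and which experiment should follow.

The two assays count different things. A cell scores as dsRNA-positive once its replication intermediates cross a threshold, however little virus it makes. Titre reflects both the number of producing cells and their accumulated infectious output. At MOI 0.1, 24 h also allows secondary infection, and newly infected cells can stain before releasing much.

Sick cells could lower both numbers without any specific antiviral action, and SP600125 in particular has other targets at 10 µM. However, cell loss alone would have to approach 90% to explain the extra tenfold, which would be obvious in the nuclear counts. Subtler metabolic stress is possible, but matching effects from four compounds spanning different chemotypes make it less likely. Toxicity would predict that titre falls only at doses that also reduce cell number or ATP in treated, uninfected wells.

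Inhibitor carried into the titration could also hide virus. At an endpoint a thousandfold dilution or more away, however, it is at most 10 nM, so this matters only for samples near the detection limit.

The best explanation is that JNK inhibition lowers infectious output, by roughly tenfold per positive cell, with reduced spread contributing to the smaller positive fraction. The gap does not by itself locate a block in assembly or release, because weaker RNA replication would give the same pattern. The next experiment should be a synchronised, single-cycle infection at MOI 3–5, adding inhibitor before entry or at intervals afterwards, with viability measured alongside. Reduced intracellular viral RNA would indicate replication or an earlier step, normal RNA with little intracellular infectivity would indicate a later defect such as assembly, and retained infectivity would indicate release.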